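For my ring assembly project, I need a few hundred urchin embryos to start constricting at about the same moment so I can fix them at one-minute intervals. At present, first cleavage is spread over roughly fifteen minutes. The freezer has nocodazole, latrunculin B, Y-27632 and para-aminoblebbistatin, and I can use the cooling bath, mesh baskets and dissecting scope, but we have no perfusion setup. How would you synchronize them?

I'd try holding them in para-aminoblebbistatin and releasing with intense white light, which can start constriction promptly without washout, apparently by inactivating the drug.

1. Use one female's fresh, washed eggs that test above 95% fertilization.
2. Fertilize in a mesh basket with freshly diluted sperm, then rinse after 30 to 60 seconds to exclude late fertilizations. If staining requires envelope removal, include 1 mM aminotriazole and strip them through mesh early.
3. Keep the embryos dilute and gently stirred in the bath, around 15°C for purpuratus, with all rinses at that temperature.
4. Fertilize a pilot batch 20 minutes ahead to predict furrowing.
5. Add 100 µM drug about an hour before cleavage and cover with foil.
6. Once untreated siblings divide (about 140 to 160 minutes in purpuratus), light a shallow, cooled sample with fiber-optic lamps at maximum for 5 to 7 minutes. Keep the hold short, because the cell cycle continues.
7. Sample into preloaded fixative tubes each minute, starting just before illumination. Stain DNA and tubulin to check stage.

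Synchrony and completion are uncertain, so pilot your lamps and species against dark siblings at the same temperature. If release is poor, dunk the basket through three large seawater baths.

Myosin clusters form during the block, so you'd capture only their reorganization into a ring. For earlier, unperturbed assembly, steps 1 to 4 alone often give about a five-minute spread. Sample from 15 minutes before predicted furrowing until 10 minutes after, and order embryos by stage.

Latrunculin washout would show ring rebuilding, but recovery may be uneven. I'd skip nocodazole and Y-27632, which disrupt furrow signaling and myosin recruitment.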